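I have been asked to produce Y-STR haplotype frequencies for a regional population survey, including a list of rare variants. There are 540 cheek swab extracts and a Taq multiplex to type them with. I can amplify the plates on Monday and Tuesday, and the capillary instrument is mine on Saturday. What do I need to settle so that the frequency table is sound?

Ordinarily I would refrigerate the plates until Saturday, but Taq keeps working at 4°C. It can add a second untemplated base to A-tailed product, so a peak one base too long grows and may eventually replace the allele. My rare variants could be storage artifacts, and a longer final extension would encourage them.

I will freeze each plate at −20°C straight after cycling. Adding EDTA to about 3 mM, or three volumes of formamide, also works. Since assays differ in susceptibility, I will borrow one injection on Monday and check Saturday's sizes against it.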